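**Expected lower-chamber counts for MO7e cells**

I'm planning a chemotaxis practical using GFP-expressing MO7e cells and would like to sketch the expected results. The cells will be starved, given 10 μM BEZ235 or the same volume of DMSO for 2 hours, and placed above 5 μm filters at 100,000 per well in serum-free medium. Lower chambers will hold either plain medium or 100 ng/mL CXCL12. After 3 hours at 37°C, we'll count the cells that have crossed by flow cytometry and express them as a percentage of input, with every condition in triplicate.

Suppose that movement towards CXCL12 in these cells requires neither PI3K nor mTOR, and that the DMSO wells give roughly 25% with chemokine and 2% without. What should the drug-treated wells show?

A transwell assay counts cells that actively squeeze through pores narrower than themselves. The small number crossing towards plain medium reflects random movement, and the extra cells crossing towards CXCL12 reflect signalling through its receptor, CXCR4. BEZ235 inhibits PI3K and mTOR, so if this movement needs neither, the count should hold as long as the cells stay healthy.

Since 10 μM is a high dose and these kinases support survival, it is reasonable to ask whether dying cells could lower the count. For that to matter, a substantial fraction would have to become incapacitated within the five hours between adding the drug and collecting the cells. The main early effect of PI3K and mTOR inhibition is to slow growth, and appreciable apoptosis, where it occurs, generally takes many more hours to days. Much of the migration will also happen before the assay ends. Even a loss of 5% of the cells would only move 25% to about 24%, within ordinary variation between wells.

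**The drug-treated wells should therefore show roughly 25% migration with CXCL12 and 2% without, matching DMSO.** That is about 25,000 and 2,000 cells per lower chamber, or a 12- to 13-fold response to chemokine. For the practical, sketch two matching pairs of bars, each with a low bar for plain medium and a tall one for CXCL12, and allow a few percentage points of scatter among the chemokine triplicates.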